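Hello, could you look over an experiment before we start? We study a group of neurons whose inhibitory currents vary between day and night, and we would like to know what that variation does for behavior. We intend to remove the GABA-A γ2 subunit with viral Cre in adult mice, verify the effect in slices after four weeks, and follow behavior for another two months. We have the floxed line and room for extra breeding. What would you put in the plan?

Plan first to verify survival. Adult γ2 loss can pass your four-week check and then kill neurons, making later behavior a lesion effect. Evidence comes from one hypothalamic nucleus, so check yours: collect brains at four, eight and twelve weeks for cleaved caspase-3 and neuron counts independent of the reporter, including Cre-injected wild types. For the day–night question, breed in a lox-stop-lox constitutive γ2 allele and give Cre in adulthood. Interpret behavior once you have shown near-normal, steady protein, inhibition without daily variation, and living neurons at the endpoint.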